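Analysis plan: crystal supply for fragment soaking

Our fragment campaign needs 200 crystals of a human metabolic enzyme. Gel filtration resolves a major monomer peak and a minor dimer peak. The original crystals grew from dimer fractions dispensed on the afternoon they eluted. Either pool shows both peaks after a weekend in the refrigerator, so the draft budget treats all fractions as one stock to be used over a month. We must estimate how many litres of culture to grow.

Traces like these arise when two states exchange over days, slowly enough for a column to separate them. Possibly only fresh dimer crystallizes, so the budget must count dimer available at tray setup. The first trace may badly understate that supply, because dimer can overtake monomer during cold storage.

We will keep half of a pilot batch at several mg/mL and 4 °C. Identical daily injections for at least three days will track dimer area divided by the sum of both peak areas. At the plateau, or sooner if aggregate rises or recovery drops, we will repeat gel filtration, exclude the valley, and set trays immediately. Surplus will be flash-frozen at once, and a thawed aliquot checked on the column.

Litres required = (200 / usable crystals per mg of fresh dimer) / mg of dimer recovered per litre after ageing.

The evidence for this practice is thin, so matched monomer trays will test our choice of species before we scale up. Every production session will use newly separated or promptly frozen protein.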